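A charged sugar phosphate ought to stay inside a bacterium. Yet I read that engineered cells fed fluoride release most of their fluorinated sugar phosphate into the medium, possibly through damaged membranes. Anyone who harvests the cells and tips away the liquid may decide that the pathway doesn't work.

Worm extracts can mislead in the opposite direction. Without detergent, even a gentle clearing spin carries membranes and their proteins into the pellet. A protein that sediments more in a mutant then looks less abundant in the liquid. In both cases, the target's location decides whether it gets measured.

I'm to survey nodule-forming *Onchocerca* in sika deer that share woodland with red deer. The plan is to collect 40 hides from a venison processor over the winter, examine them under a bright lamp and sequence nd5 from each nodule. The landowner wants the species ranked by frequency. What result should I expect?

The hide is my saved fraction, and the carcass corresponds to the discarded medium or pellet. Any species anchored to the muscle side would rank too low or go unlisted.

In red deer, that is what happens: *O. jakutensis* nodules peel away with the hide, but *O. flexuosa* nodules tend to stay in the back-muscle fascia. For sika I can only suspect it, since the parasites, attachment and skinning technique may differ. I can't predict the ranking, and I couldn't call *O. flexuosa* rare from these hides.

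To find out, I'll pair hides with carcasses before trimming, search the inner skin and the fascia from shoulder blades to sacrum, and include the thighs. A table of identified species against surface should show whether this processor's skinning sorts them. I'll base the ranking on deer chosen regardless of visible nodules and searched on both surfaces.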